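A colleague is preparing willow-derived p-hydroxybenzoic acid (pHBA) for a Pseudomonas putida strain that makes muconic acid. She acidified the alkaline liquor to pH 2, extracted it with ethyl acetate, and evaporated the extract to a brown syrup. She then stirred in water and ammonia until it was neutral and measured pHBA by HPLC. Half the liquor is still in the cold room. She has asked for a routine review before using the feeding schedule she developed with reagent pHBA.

The record lacks its most useful number, which is how much ammonia the syrup consumed. Extraction at pH 2 can collect many acids besides pHBA, and each brings a cation into the neutral feed. A wood extract prepared this way may carry around four times the ammonium of an equally concentrated reagent solution. Her schedule cannot be assumed to transfer, and she should not expect other aromatics to compensate.

She should assay ammonium and divide its molarity by that of pHBA. If this ratio, R, is well above 1, she should use the syrup only in diluted form and process the remaining liquor as follows.

1. Extract twice at pH 5.5, using a volume of ethyl acetate equal to the liquor each time. The aim is to leave stronger acids in the aqueous layer. Assay both layers, since recovery may depend on the wood and on prior heating in acid.
2. Wash the pHBA out of the solvent with plain water. For 1.6 L, plan on some twenty 200 mL washes, guided by assays, and maintain at least 500 mL of ethyl acetate.
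3. Rotary-evaporate the washes to around 75 mM pHBA, neutralize with ammonium hydroxide, and confirm that R is now near 1.
4. Find the strain's ammonium limit, L, by adding graded amounts of an ammonium salt to cultures converting pure pHBA. Also measure a, the net ammonium added per pHBA during pH control.
5. Dilute into her medium so that total pHBA stays below L/(R + a).
6. Feed in portions the strain can clear, checking molar product yield and watching for leftover pHBA or protocatechuate.

For Novosphingobium aromaticivorans, the working ceilings are roughly 100 mM ammonium and 20 mM pHBA in the reactor, but her strain needs its own. The workup has little replication behind it, and unidentified organics may cause some of the inhibition. A pure-pHBA control matched to the syrup's ammonium would help her tell these causes apart.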